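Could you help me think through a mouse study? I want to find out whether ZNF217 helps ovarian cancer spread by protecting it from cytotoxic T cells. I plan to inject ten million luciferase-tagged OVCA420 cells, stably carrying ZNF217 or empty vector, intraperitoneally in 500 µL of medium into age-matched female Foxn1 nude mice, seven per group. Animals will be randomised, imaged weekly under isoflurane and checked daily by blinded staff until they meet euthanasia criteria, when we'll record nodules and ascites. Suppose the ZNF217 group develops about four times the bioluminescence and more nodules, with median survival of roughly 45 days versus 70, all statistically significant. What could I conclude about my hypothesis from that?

Suppose I concluded that ZNF217 protects tumours from cytotoxic T cells and later proved wrong, even though randomisation, blinding and the vector control were all sound. Working backwards, I would look for something both groups shared, and that is the host. Foxn1 nude mice lack a functional thymus and have very few mature conventional T cells. The vector tumours therefore face essentially no cytotoxic T cell attack for ZNF217 to protect against.

Could residual T cells rescue the interpretation? Nude mice do accumulate a few with age, but these would have to restrain ten million human tumour cells strongly enough to account for a fourfold signal difference and 25 days of survival. That is very unlikely in a strain used precisely because it fails to reject such grafts. The choice of host thus removes the mechanism being tested.

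I also wonder whether the two lines could differ in light output per cell. That could distort the fourfold figure, but it would not produce more nodules or earlier death, so I would believe the growth advantage. It could come from proliferation, survival in suspension, peritoneal attachment, or resistance to NK cells and macrophages, which nude mice retain.

I would conclude that ZNF217 increases peritoneal tumour burden and shortens survival in this model, through a route that is almost certainly independent of cytotoxic T cells. Your hypothesis would be neither supported nor refuted. To test it, I would use a syngeneic line such as ID8, with or without mouse Zfp217 overexpression, in immunocompetent C57BL/6 mice given CD8-depleting or isotype antibody. Protection from T cells predicts that the advantage shrinks after depletion because the control tumours catch up. Simply moving OVCA420 into normal mice would fail, since they would reject the human cells.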